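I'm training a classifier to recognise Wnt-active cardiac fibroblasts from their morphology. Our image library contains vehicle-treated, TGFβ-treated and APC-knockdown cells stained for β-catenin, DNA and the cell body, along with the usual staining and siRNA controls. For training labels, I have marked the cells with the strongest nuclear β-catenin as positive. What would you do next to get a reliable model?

Rebuild your labels around each cell's ratio, (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background), taking backgrounds from secondary-only cells. TGFβ can fill fibroblasts with β-catenin, even its dephosphorylated form, without engaging Wnt transcription, so your model may just learn TGFβ exposure. Expect brighter nuclei from both treatments, but a higher ratio from APC knockdown and possibly a slightly lower one from TGFβ. There is no established cutoff, and labs' findings are inconsistent, so validate each condition against AXIN2 expression before training.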